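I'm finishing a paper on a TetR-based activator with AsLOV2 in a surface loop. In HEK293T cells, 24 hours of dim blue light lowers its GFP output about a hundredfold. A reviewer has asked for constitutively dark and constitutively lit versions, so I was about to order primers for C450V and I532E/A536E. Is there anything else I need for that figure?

Order Q513L, numbered as in full-length phototropin, as your dark version. Over a day of even dim light, both mutants you named can still switch about twentyfold in the parent's direction, and their dark output may fall. Losing the cysteine stops the adduct but apparently leaves another route to signaling, while Q513L disrupts the relay to the Jα helix. Swapping to C450A is no assured fix.

Run Q513L, the parent and the activator without AsLOV2 in darkness and under your actual 24-hour exposure. Subtract untransfected-cell fluorescence from both readings, then divide dark by light. You want a ratio near one together with GFP close to the dark parent's, because a broken activator also gives a flat response.

If you include I532E/A536E, describe it as a partial lit mimic, measure it in both conditions and keep the parent's whole detection range. A response there, with none from the insert-free protein, suggests leftover switching rather than light damage.

Labs have had mixed results, and Q513L may not lock every fusion, so run this check before calling it constitutive.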